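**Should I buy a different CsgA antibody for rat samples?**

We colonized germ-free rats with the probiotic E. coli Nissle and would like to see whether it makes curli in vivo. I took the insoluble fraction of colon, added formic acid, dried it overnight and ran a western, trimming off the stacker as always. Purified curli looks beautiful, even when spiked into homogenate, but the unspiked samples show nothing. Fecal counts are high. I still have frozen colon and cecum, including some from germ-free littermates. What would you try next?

Your samples are gut tissue, and they have been through the acid only once. That usually works for cultures, but curli in tissue can remain polymerized and sit in the wells, which you cut off. Your spike shows that the antibody works, but added fibers may dissociate more easily than those formed in the gut. Try three full rounds before buying anything, allowing a little over three days.

1. Grind cecum and colon separately under liquid nitrogen. Cecum often gives more signal.
2. Boil 50 mg of powder for 10 minutes in 500 µL of SDS sample buffer. Centrifuge for 5 minutes at 25,000 × g and give the pellet two 500 µL water washes.
3. Working in a fume hood, suspend it in 500 µL of 90% formic acid.
4. Put the entire suspension at −80°C for 1 hour, then lyophilize for 24 hours on equipment rated for acid.
5. **Do steps 3 and 4 two more times, with fresh acid each time.**
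6. Take up the residue in 50 µL of 1× SDS sample buffer and centrifuge for 2 minutes at 25,000 × g.
7. Immediately load 20 µL of unboiled supernatant on a 12% gel with a 5% stacker, beside acid-treated purified curli.
8. **Transfer with the stacker and wells attached.**

Look for monomer at 15–17 kDa and dimer at roughly double that. If only the well stains, treat further before scoring. Carry your germ-free tissue through everything, ideally with tissue from rats carrying a curli-deficient mutant, since well staining can be nonspecific.

Support for this is limited to qualitative work on mouse Salmonella, and three rounds may not be optimal for Nissle. Give equal aliquots zero, one and three rounds to see whether signal leaves the well for the bands. Test several rats and keep their counts beside the results, because a negative can still reflect the detection limit.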